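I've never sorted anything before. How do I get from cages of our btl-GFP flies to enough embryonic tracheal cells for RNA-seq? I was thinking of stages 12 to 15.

I'd dissociate the embryos in a Dounce and sort 20,000 to 50,000 live GFP-positive cells per replicate for a low-input kit such as SMART-Seq. Book a pilot first to learn your yield, since only a few percent of cells will be positive.

Check your label too. Besides trachea and midline, the btl enhancer can mark amnioserosa, lateral ectoderm and endoderm, and the sorter collects anything bright enough. Constructs may differ, so image yours at high gain across stages 12 to 15. For a strictly tracheal profile, plan on validating another reporter, or a second label that overlaps only in trachea.

Set up two or three large cages, plus a non-GFP control, and feed with yeast paste for two days. Discard a one-hour prelay, collect for five hours at 25°C, then age the plates for about 15 hours at 18°C. That gives roughly stages 12 to 15 the next morning, but check a few. Aim for 100 to 200 µl of packed embryos.

Dechorionate in 50% bleach for two to three minutes and rinse well. Give them 10 to 15 gentle strokes with the loose pestle in cold Schneider's medium, filter at 40 µm and spin at 500 g for five minutes. Look under the microscope, as older tracheae tend to stay clumped. If they have, add about ten minutes in 0.25% trypsin-EDTA before filtering, and quench with serum. Resuspend at about five million cells per ml in PBS with 1% BSA and 1 µg/ml DAPI, on ice.

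Ask for a 100 µm nozzle and gates for DAPI-negative singlets. Yolk and gut autofluoresce, so plot GFP against a neighbouring channel and use the non-GFP embryos to exclude the diagonal. Inspect a few sorted cells, then collect into 750 µl TRIzol LS, bring to 1 ml with water, mix and freeze. Extract with a glycogen carrier. Collect four independent replicates, each with a sample of all live cells as a reference that has had the same handling.

In the pilot, check enrichment by qPCR for trh, sim (midline), Race (amnioserosa and gut) and a marker of any other labelled tissue. If the others rise as much as trh, change the label or treat the profile as a mixture. If yield is poor, pool lysates across days, or sort 1,000 cells directly into a small volume of lysis buffer compatible with your kit.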